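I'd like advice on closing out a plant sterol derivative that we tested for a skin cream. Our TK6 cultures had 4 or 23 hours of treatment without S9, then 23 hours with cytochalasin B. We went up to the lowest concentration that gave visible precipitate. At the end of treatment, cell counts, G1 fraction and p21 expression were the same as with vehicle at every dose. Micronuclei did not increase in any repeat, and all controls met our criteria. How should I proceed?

Report it as negative without metabolic activation, using the two schedules you have. An additional 48-hour treatment matters for substances that hold up the cell cycle, as oestradiol does, because a single day of contact can then miss micronucleus induction even when recovery follows. Your counts, G1 fraction and p21 readings show that these cells kept cycling normally while exposed, so that concern does not apply. Record that precipitation set the highest dose, attach the growth and cell cycle data with the control results, and close this part of the assessment.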